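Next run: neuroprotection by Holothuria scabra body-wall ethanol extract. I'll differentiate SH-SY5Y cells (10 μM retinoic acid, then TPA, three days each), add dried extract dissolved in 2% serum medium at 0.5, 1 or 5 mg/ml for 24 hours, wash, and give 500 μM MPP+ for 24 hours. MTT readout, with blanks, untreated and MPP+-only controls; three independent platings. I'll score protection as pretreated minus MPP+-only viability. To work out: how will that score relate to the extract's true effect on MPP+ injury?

Before meeting MPP+, these cells spend a day in concentrated sea cucumber extract. Ethanol recovers the body wall's saponins, which bind membrane cholesterol and permeabilise cells at roughly low micrograms per millilitre. Even if they made up only 1% of the extract, the doses would supply 5–50 μg/ml, with little serum to bind them.

Membranes would probably start leaking within minutes to hours, followed by neurite retraction, loss of metabolism and detachment. The wash would then remove the damaged cells, leaving few to experience MPP+. Residual extract might reduce MTT directly, but after washing this should be small beside the cell loss. None of the planned controls separates extract toxicity from MPP+ injury.

The score will therefore mainly measure killing by the extract and will probably be negative at all three doses, hiding any real protection. For example, if MPP+ alone leaves 55% viability and pretreated wells read 5%, the score is −50 points without implying any worsening of MPP+ injury itself. The extract should first be titrated alone, at roughly 0.1–100 μg/ml on the same schedule. Non-toxic doses can then be tested with and without MPP+, expressing survival relative to each matching extract-only control.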